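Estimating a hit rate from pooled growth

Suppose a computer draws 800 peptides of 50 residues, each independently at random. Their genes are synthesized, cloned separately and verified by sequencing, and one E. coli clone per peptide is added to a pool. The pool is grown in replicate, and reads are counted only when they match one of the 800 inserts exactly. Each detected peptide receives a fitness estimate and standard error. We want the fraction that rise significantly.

Random libraries can harbor families of near-identical sequences, produced by mutation or biased construction, that pass read filters and recur in every replicate. Such data must be clustered by similarity and counted by family. Here, however, every peptide was drawn independently, and exact matching prevents mutants from becoming extra entries. Each sequence is already an independent unit. Divide the significant risers, k, by the peptides measured, n, and calculate an ordinary binomial interval from k and n. This estimates how often a detectable peptide outgrows the pool average.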